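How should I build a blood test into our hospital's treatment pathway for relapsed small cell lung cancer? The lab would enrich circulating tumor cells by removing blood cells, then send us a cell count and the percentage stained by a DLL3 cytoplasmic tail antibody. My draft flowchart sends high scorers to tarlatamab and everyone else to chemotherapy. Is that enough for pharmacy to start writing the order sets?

Add a branch first. High scores predict response or stable disease, and about three in four low scorers progress, but your chart would divert the others from a useful drug. Even patients with plentiful negative cells and good assay controls can respond. The stain reads DLL3's tail, whereas tarlatamab attaches outside the cell.

Have negatives reported as "cytoplasmic epitope not detected". When they are abundant, require side-by-side tail and validated extracellular stains, with positive and negative cell lines. Mark a low score as unfavorable, but keep tarlatamab available in that order set.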